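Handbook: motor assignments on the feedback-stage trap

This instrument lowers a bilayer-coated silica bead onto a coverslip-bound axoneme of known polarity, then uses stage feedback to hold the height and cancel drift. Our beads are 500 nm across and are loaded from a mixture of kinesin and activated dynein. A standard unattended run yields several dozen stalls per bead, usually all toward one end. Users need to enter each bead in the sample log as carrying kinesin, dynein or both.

These traces arise when the few motors within reach of the axoneme pull, detach and bind again. Less than a tenth of the surface is in range, and attachment near the glass probably hinders rotation. A longer run mostly repeats the same observation, so use this procedure.

1. Allow about 45 seconds for activity and log several stalls as one placement, because they share an orientation.
2. Suspend feedback and raise the bead clear of the axoneme and glass, so that nothing restrains it.
3. Shutter the trap briefly while watching the bead. This is the essential step, since tumbling brings a different patch underneath.
4. Recapture that bead and record on the same axoneme, so that a reversal cannot come from a change of track.
5. Repeat, entering "both" once it has stalled clearly each way.
6. Set a stopping point for beads that never reverse. Estimate p as the plus-ward fraction of one-way first placements. Assuming similar beads and independent placements, n active placements miss a motor with probability pⁿ + (1−p)ⁿ. For a risk below 5%, use six at p = 0.5 or fourteen at p = 0.2.
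7. Compare the fraction reversing at the first retest with 2p(1−p), the expectation if all beads carry both. Separate single-motor populations would give none.
8. Cross-check with ciliobrevin, since inhibiting dynein should uncover hidden kinesin without reducing the motile fraction. Tug arrested beads with the trap, because a stuck bead cannot demonstrate a motor's absence.

Use one bead diameter, as larger beads can reverse unaided more often. Support for this procedure comes from simple membranes on latex, so establish the reversal rate for silica yourself. For any bead tested only once, log just the direction of that placement.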